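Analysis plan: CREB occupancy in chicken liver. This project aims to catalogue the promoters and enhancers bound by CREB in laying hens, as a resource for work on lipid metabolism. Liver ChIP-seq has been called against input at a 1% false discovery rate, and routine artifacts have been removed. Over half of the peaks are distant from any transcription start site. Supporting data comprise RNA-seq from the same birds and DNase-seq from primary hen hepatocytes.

The large distal share needs attention, because CREB normally occupies accessible DNA and doubtful calls concentrate away from promoters. Even at this threshold, a quarter or more of peaks may lie in closed chromatin and be unlikely to validate. Accepting them all would inflate the enhancer catalogue.

We will therefore reduce each peak to its most enriched 250 bp and retain it only if that window directly overlaps a hepatocyte DNase-sensitive region. Hepatocytes are a close enough match to liver for this purpose. Excluded peaks will be archived, with losses reported separately for distal peaks and those centered within 500 bp of a start site.

Direct evidence for this rule is limited, so we will test it in our material. Twelve random regions each from retained peaks, excluded peaks, and open regions lacking peaks will undergo qPCR in two independent ChIPs. Binding will mean an input-normalized signal at least twice the mean of two negative control regions. If excluded peaks often pass, we will reconsider the map or the filter.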